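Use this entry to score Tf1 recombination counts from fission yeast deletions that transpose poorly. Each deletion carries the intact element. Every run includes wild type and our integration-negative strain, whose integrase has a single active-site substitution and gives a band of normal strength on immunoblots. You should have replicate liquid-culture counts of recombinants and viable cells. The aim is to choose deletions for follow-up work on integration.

1. Identify the control. One that lacks integrase, such as a frameshift, sets too low a baseline because the protein aids recombination without catalysis. Ours retains the protein, so use it as usual.

2. Compare recombinants per viable cell directly with the control. No adjustment is needed, since it already represents a block at integration alone.

3. Advance deletions that reach the control's level, allowing for replicate scatter, as late-step candidates. For those clearly below it, investigate earlier steps or recombination itself, because failed integration would not explain the shortfall.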